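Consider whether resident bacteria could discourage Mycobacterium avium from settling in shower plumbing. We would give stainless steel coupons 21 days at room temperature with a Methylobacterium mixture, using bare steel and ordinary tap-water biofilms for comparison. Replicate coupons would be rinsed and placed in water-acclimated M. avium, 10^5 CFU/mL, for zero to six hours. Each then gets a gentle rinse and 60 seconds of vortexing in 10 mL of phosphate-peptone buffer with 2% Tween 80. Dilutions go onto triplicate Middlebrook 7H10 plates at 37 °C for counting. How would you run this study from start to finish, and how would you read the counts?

We would read fewer colonies from Methylobacterium coupons as less M. avium settling. Could that biofilm instead grip the cells so tightly that we fail to recover them? To mimic even a fivefold reduction, it would have to retain 80% of the cells we would otherwise collect. That is unlikely for cells that arrived only hours ago and sit near the surface. Vortexing in 2% Tween 80 disrupts their hydrophobic contacts, and cells on dislodged biofilm still reach the plates. The tap-water biofilm also gives us a comparison with its own sticky matrix.

We would therefore sample triplicate coupons of each surface at zero, one, three and six hours in three independent runs, including uninoculated blanks. We would incubate the plates for two to three weeks, confirm representative colonies as M. avium, and convert counts to CFU/cm² using the dilution, plated volume, 10 mL eluate and coupon area. Plates are averaged within each coupon. A reproducible, severalfold deficit against both controls means that Methylobacterium reduces early attachment.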